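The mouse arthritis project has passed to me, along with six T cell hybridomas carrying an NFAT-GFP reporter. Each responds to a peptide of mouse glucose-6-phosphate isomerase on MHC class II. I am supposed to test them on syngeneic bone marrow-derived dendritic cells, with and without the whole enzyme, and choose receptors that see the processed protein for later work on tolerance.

A quick ranking by fold induction could label my most autoreactive hybridoma as specific for a cryptic epitope. This is a glycolytic enzyme, so the dendritic cells make it and may present it before I add any.

I'll therefore put class II-blocking antibody or isotype, starting at 10 µg/mL, on both unloaded and loaded cultures. I'll also run monocytes or blood mononuclear cells from the same strain, hoping for lower resting signals.

From the GFP-positive percentages I need the gain on loading and, in unloaded cultures, isotype minus blockade. Each must beat replicate noise and an irrelevant hybridoma to count. A blockable gain shows recognition of the supplied enzyme. A strong, blockable resting signal also earns a place, and I'll look for that line's gain on the weaker presenters. Hybridomas cultured alone will expose tonic activity.

I can't say how common this will be, and blockade won't name the peptide. Before claiming an endogenous source, I'll knock down the enzyme and check that the signal falls while the cells still present added peptide.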